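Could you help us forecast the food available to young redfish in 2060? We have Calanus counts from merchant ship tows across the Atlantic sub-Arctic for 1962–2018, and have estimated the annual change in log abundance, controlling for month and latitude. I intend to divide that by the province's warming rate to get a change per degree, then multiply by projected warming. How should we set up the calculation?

Test your denominator first. Sub-Arctic tow locations may not have warmed at all, since changing coverage can erase the entire signal despite your controls. Using one temperature grid, regress temperature on month as a factor, centered latitude and year, once for towed cell-months weighted like your counts and once for the full province. Compare the year slopes and intervals. If they disagree, drop the per-degree forecast until you have independent evidence, and report the Calanus trend for the towed waters only. Substituting a near-zero sampled slope would merely make the ratio unstable.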